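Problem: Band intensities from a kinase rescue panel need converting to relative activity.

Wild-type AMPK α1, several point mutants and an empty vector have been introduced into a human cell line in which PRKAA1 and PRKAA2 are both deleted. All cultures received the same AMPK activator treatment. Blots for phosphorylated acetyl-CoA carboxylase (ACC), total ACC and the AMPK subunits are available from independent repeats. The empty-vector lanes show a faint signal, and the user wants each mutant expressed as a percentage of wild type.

A hasty division of each mutant's signal by wild type would count the faint background as kinase activity and flatter the weakest mutants. The ordinary remedy, subtracting the empty-vector value, is correct for these cells.

That subtraction becomes unsafe when the knockout retains a paralog that shares the missing enzyme's partners. The paralog may accumulate in unrescued cells and decline when any assembling protein is supplied, as EZH1 appears to do with EZH2. Empty vector then overstates the background, and a catalytically dead rescue should set zero. Here, PRKAA1 and PRKAA2 encode the only two AMPK catalytic subunits, and both are gone. There is no α2 to occupy the β and γ subunits in the empty-vector cells, and none for incoming α1 to displace.

Use the following procedure.

1. Select exposures in the linear range, and measure every lane with the same local background correction.
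2. Divide phospho-ACC by total ACC to obtain P for each lane.
3. Check that each mutant is expressed at about the level of wild-type α1. Flag those that are not.
4. Calculate activity (%) = 100 × (P_mutant − P_empty)/(P_WT − P_empty), using controls from the same repeat and membrane.
5. Report the individual repeats, their mean and their spread. Keep small negative values, which are expected from noise around zero.
6. Before attributing a low score to the active site, test binding to the β and γ subunits by co-immunoprecipitation. Failure to assemble or to become activated can also reduce ACC phosphorylation.

A faint empty-vector signal can come from antibody cross-reactivity or low-level phosphorylation by other kinases, and it does not by itself show that the deletion failed. The existing panel is sufficient for scoring, and it does not need to be repeated with a kinase-dead arm.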